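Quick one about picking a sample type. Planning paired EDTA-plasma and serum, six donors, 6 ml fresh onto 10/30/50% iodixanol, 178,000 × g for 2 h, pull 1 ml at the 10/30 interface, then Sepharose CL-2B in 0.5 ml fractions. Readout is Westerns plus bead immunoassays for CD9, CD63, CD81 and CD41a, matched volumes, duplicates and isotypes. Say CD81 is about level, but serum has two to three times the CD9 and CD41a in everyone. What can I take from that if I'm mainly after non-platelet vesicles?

The telling detail is that CD81 stays level while CD9 rises with CD41a. Platelets and their vesicles carry plenty of CD9 and CD41a but little or no CD81, so that is the pattern you'd expect if clotting adds platelet vesicles to a largely unchanged background from other cells.

Could serum simply recover better through the cushion and column? Because you're comparing matched volumes, a recovery difference would show up in the signals. But a general two- to threefold gain should lift CD81 as well, and it doesn't. To explain the pattern, better recovery would have to be offset by a similar selective loss of CD81 vesicles in all six donors, which is far-fetched when platelet activation is a built-in part of making serum. With paired samples and agreement between blots and beads, I'd take the result at face value.

So serum is giving you more platelet material with no evident gain in the CD81-positive vesicles you're after. CD81 doesn't mark every non-platelet vesicle, but it is the most useful guide to them in your panel. The extra CD9 shouldn't be counted as a better yield for your purposes, and CD63 may rise too because activated platelets release it on vesicles. The two- to threefold figure describes marker signal, so it needn't equal the change in vesicle number.

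I'd use EDTA plasma. Process it promptly at room temperature, spin twice at about 2,500 × g for 15 minutes, and stay well clear of the buffy coat and pellet before loading the cushion. Plasma will still contain some platelet and megakaryocyte vesicles, so keep CD41a as your measure of that background and use CD81 to follow your fractions. If a downstream assay needs further enrichment, CD81 capture or CD41a depletion from the plasma preparation is the natural next step.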